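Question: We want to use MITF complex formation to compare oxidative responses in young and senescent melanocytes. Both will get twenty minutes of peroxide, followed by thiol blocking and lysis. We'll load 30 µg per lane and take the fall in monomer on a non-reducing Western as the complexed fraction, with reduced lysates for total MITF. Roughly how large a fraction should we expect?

Best answer: Your calculation assumes that every remaining molecule is as easy to detect after treatment as before. Antibodies report accessible sites, though, and a treatment can obscure those without removing any protein. Histologists run into this when ordinary paraformaldehyde fixation leaves neurons unstained for the nitric oxide synthase they contain, probably by masking it.

In your experiment the likely mask is an unidentified, reversible modification caused by peroxide. Every monomer it hides will be booked as complex. Your formula could approach 100% even with complexes in the minority, and an apparent effect of senescence might reflect unequal masking. I can't predict the true fraction in senescent cells.

The MITF band can nearly vanish while most of the protein still migrates at monomer size. Its return in reduced lysate doesn't show that it had moved upstairs, because reduction also makes hidden monomer detectable.

Use a diagonal gel for both ages. Run treated and untreated samples in duplicate non-reducing lanes, and blot one of each directly. Bathe the others in 500 mM DTT at 65 °C for 15 minutes, place each across a second gel, run with reducing buffer and blot. At monomer height, divide the off-diagonal signal by the total, using unsaturated exposures. Compare that semiquantitative fraction between ages. Subtracting it from your original monomer loss gives a rough idea of how much was hidden.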